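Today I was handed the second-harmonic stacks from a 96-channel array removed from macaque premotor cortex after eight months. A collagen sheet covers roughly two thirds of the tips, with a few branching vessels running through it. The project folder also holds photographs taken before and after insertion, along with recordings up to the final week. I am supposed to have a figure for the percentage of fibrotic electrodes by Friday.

My instinct was to mask the vessels and count the rest, but that could count normal pia pulled off at explantation. I need those vessels. I will trace them, mirror the tip-side view, and align it by the electrode grid with the pre-insertion photograph. Matching paths would indicate original pia, which stays out of my percentage. The test has little validation, so I will check that shifted overlays fit worse.

Then I will open those electrodes' recordings. Large spikes into the final week would support penetration followed by displacement at removal. Weak signals would leave failed penetration possible. Neither outcome excludes coexisting scar.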